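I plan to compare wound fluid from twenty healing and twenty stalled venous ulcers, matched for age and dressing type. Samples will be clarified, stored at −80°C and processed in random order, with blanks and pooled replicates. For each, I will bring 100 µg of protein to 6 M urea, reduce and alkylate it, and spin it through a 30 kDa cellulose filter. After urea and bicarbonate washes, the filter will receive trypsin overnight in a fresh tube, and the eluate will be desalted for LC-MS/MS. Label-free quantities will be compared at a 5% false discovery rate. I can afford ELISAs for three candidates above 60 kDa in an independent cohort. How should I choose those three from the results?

Ranking by fold change would be the obvious route, but I need to know that a change in peptides means a change in what an ELISA sees. Run order and drift are covered by randomization and the pools, and age and dressing are matched. Losing intact candidates through the filter is unlikely, since unfolded proteins above 60 kDa should be well retained.

The trouble is that they may not arrive intact. Stalled ulcers tend to be richer in neutrophil proteases and metalloproteinases, so the same protein could be whole in one group and in pieces in the other. Urea, reduction and alkylation should largely stop further cutting, but cannot undo what happened in the wound. Small pieces would wash through the filter before trypsin is added, making the protein look depleted, while larger pieces would stay and be counted as the parent. An ELISA on unfiltered fluid could then agree, disagree or show nothing, depending on where its antibodies bind. I can't tell how large this effect will be, but it would follow the clinical grouping, so neither the false discovery threshold nor tight pooled replicates would reveal it.

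My existing data should offer some warning. A real abundance change ought to move peptides together along the sequence, whereas cleavage should tend to produce regional losses and more nontryptic ends in stalled samples. Thorough degradation could still mimic a uniform decrease, so increases in stalled fluid are somewhat safer bets.

Before buying kits, I will search the data again with semitryptic specificity and plot each significant candidate's peptide ratios along its sequence, setting aside those with regional discordance or excess cleavage in one group. From the remainder, I will take the three largest effects that are consistent across patients and have an ELISA against a well-covered region, expressing those results per milligram of total protein to match the discovery comparison.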